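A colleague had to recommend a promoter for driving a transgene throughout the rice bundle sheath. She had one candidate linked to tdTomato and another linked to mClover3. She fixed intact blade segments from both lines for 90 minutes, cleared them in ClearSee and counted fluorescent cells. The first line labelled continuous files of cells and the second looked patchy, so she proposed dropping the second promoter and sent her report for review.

This ranking may reflect reporter survival. Ninety minutes of fixation protects tdTomato, mKOκ and mTurquoise2 through ClearSee, but can leave mClover3 cells dark. Repeat the green line, scraping the adaxial surface before fixing for three hours in 4% formaldehyde under vacuum, cycled five times initially and every 15 minutes thereafter. Both changes matter. Do not substitute mNeonGreen, which survives poorly even with scraping or overnight fixation. The size of the loss is unknown, so compare shallow cells in live and cleared pieces at identical settings before rejecting either promoter.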